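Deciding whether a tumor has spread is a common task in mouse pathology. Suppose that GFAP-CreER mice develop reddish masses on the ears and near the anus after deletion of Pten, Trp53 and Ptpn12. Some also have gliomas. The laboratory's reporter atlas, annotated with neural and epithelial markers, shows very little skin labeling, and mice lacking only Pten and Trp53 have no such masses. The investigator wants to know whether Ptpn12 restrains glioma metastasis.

A claim of metastasis requires excluding a local origin. Rare skin endothelial cells can recombine under GFAP-CreER and yield angiosarcomas with this triple deletion, although Pten/Trp53 loss produces none. An atlas without endothelial markers misses that source. Restain induced reporter skin for CD31, locate vessels, and inspect thousands of their cells for reporter in confocal stacks from several mice. Labeled endothelium and malignant, CD31-positive, PROX1-negative masses favor primary angiosarcoma. Because the evidence comes from one line, test the origin by repeating the deletion with an endothelial driver.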